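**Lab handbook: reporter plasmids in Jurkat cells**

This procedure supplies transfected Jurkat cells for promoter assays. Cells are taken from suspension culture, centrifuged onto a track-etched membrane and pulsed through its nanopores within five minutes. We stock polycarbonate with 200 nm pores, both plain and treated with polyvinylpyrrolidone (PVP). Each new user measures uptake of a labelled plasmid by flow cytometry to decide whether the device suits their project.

A quick trial on stock membranes could wrongly label Jurkat cells as hard to transfect when the surface is responsible. Spinning does not guarantee a seal over the pores.

1. **Prepare alumina-coated membranes.** Apply about 12 nm by atomic layer deposition at 90 °C. Alumina greatly improves delivery in INS-1 cells, probably through faster adhesion. Its benefit for Jurkat cells needs checking here.
2. **Run them beside both stock surfaces.** Spin at 200g for one minute and match pulses, plasmid and delay, because adhesion after hours says little about the first minutes.
3. **Do not rely on fibronectin.** Limited INS-1 evidence suggests that it fails on this schedule, despite its usefulness in longer culture.
4. **Read the label immediately.** This separates entry from expression. If uptake is poor, look for clumping before increasing voltage, since it suggests weak attachment.
5. **Reseed known numbers and measure expression and cell counts at 48 hours.** Include untreated and pulse-only controls, because good delivery can cause cell losses that viability stains miss.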